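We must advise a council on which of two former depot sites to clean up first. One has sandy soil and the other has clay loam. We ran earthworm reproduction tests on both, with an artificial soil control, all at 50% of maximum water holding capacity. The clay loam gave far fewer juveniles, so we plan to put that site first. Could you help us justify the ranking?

Hold the ranking, because dryness alone could explain it. Half of capacity is comfortable in artificial soil, but fine soil can exert over 1,000 hPa of suction even at 60%, enough to prevent cocoon production.

Repeat the test at matched suction. Determine water retention curves, then bring each soil to the value your control reaches at 55%, around 40 hPa (pF 1.6). That may mean 65–80% of capacity for the site soils. Include clean soils of similar texture, since experience with this target is narrow. Base your priorities on whatever reproductive deficit remains.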